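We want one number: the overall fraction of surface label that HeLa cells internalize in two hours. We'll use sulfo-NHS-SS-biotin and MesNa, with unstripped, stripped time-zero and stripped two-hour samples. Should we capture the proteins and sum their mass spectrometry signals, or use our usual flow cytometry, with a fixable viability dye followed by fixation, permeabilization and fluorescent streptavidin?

Dead cells might seem the obvious hazard, but your dye lets you exclude them. You are counting whatever outlasts a removal step, so anything that step misses will look like signal. In proteomics, unstripped surface biotin can put stationary proteins on an endocytosis list, which sometimes justifies masking it with free streptavidin before lysis.

That difficulty arises when uptake must be assigned to individual proteins. You want only a bulk figure, and for that, subtracting your time-zero sample is enough.

Use flow cytometry as usual, without a block. Labs report different residuals, so read yours from that never-warmed, stripped sample. Subtract its fluorescence from the two-hour value, and express the difference as a fraction of the unstripped total.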